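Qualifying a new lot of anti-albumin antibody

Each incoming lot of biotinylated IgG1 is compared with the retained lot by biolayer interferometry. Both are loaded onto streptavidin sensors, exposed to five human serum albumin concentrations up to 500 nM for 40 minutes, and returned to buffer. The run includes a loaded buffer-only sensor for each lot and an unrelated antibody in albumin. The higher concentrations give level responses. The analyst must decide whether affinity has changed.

1. Confirm the attachment in the run record. On protein A or Fc receptors, antigen binding can hasten an antibody's release and produce a plateau that buffer referencing cannot correct. These lots are anchored through biotin and streptavidin, independently of Fc capture, so proceed with standard processing.
2. Verify similar loading and a negligible response from the unrelated antibody. Unequal loads change amplitudes, while nonspecific adsorption adds signal unrelated to affinity.
3. Align the baselines and subtract each lot's own buffer sensor. It represents the background drift of that surface adequately.
4. Fit both phases across all concentrations with a 1:1 model, and compute KD = koff/kon. Sharing the rates across curves constrains them better than separate fits do.
5. Review the residuals and confirm measurable dissociation, since an undefined koff leaves KD undefined. Level responses that the model describes well can be accepted as equilibrium without a shedding test.
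6. Pass the lot if its constants agree with the retained lot within the assay's established limits, which allow for ordinary variation between runs.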